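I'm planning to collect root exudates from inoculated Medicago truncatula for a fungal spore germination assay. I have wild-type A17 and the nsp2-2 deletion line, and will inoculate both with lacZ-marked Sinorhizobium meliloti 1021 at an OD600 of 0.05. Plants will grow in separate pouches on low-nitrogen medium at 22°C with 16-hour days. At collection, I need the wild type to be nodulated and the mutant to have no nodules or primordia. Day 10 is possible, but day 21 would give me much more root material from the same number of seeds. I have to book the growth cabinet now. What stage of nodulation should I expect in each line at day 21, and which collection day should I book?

With A17 on low nitrogen at 22°C, that inoculum should be ample. I would expect primordia within the first week and small, mostly white nodules around day 10. By day 21, the older nodules should be elongating and turning pink, with some younger ones alongside them. Strain 1021 is a fairly inefficient partner for A17, so some may stay pale, but you only need the plants to be nodulated.

The main question is whether the extra eleven days would let the mutant catch up. That would be a concern with a weak allele that merely slowed nodulation. However, NSP2 is a transcriptional regulator needed to turn Nod factor signaling into infection and cortical cell division, and the nsp2-2 deletion should remove that function. Its root hairs can still show calcium spiking and some deformation, but longer exposure should not carry them through to infection threads or primordia. The lacZ marker does nothing to bypass that block, and separate pouches keep the two lines' roots and exudates apart.

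Waiting will make the mutant more nitrogen starved, so expect smaller, yellower shoots. Three weeks on low nitrogen should still leave living roots and more material than you would have at day 10. Nitrogen status can alter exudates, and NSP2 also regulates strigolactone production, so a difference in spore germination would not necessarily be caused by nodules themselves. An earlier harvest would not remove that direct effect of genotype, however, and it would risk catching the wild type with few developed nodules.

Book day 21, expecting established nodules on A17 and neither nodules nor primordia on nsp2-2. After collecting the exudates, stain the roots with X-gal and examine them under a microscope before pooling samples. Look for cortical swellings as well as internal blue staining, since bacteria on the surface can stain without infecting anything. I am very confident about the mutant, where a true nodule would make me suspect a stray seed first, and somewhat less sure how pink the wild-type nodules will be.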